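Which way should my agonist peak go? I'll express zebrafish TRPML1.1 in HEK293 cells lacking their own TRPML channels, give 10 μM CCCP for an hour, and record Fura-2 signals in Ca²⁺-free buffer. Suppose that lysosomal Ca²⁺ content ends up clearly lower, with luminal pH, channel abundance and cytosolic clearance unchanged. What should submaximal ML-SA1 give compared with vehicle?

Best answer. This resembles a setup where less stored doesn't mean less released. If a pretreatment also makes the release pathway open more easily, faster escape can outweigh a reduced supply. Mammalian TRPML1 behaves that way after CCCP, even when overexpressed. The GPN response, a rough index of content, drops while the ML-SA1 peak climbs, probably because oxidants keep the channel active and leaking.

That reversal requires a channel that responds to oxidants. Zebrafish TRPML1.1 responds to agonists but not to oxidants, and your cells have no native TRPML1 to stand in for it. With the other factors unchanged, a lower driving force means slower release. Expect a smaller peak, and make the ordinary comparison of baseline-subtracted responses with vehicle.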